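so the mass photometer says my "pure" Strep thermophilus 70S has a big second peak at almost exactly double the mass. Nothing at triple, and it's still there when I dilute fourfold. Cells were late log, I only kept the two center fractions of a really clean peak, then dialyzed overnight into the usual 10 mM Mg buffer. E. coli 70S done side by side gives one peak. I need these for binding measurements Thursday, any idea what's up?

My bet is 100S dimers made by the long hibernation factor HPF. It is itself a dimer, so a ribosome carrying it can probably run as 70S, then catch a vacant partner after fractionation. E. coli lacks this form, and ordinary aggregation would usually give trimers too.

1. Today, test an aliquot at 1 mM Mg. If it splits, separate the subunits on a low-Mg gradient, salt wash with 0.5 M ammonium chloride to help remove HPF, and reassociate at 10 to 15 mM Mg. Simply recutting the 70S peak probably won't last.
2. Start a backup culture and harvest at OD600 0.3 to 0.4, though even that prep may carry HPF and need step 1. For dimer-free preps longer term, delete hpf.
3. Confirm HPF by mass spec, or look for pairs joined through their 30S subunits in negative stain.

Recheck by photometry after a night in binding buffer. HPF blocks mRNA and tRNA sites, so test activity even on monomers.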